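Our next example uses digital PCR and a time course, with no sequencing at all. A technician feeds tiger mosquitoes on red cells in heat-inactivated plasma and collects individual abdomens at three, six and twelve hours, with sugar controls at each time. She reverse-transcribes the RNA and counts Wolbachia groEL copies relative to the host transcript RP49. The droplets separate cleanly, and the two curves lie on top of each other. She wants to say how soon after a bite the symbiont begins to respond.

Run the time course again with a third arm that receives unheated plasma. Divide each donor's plasma into two tubes, put one at 56°C for 30 minutes, and keep the other fresh. Add an equal volume of the same washed red cells to both, note the anticoagulant, and feed them on the same day as the sugar controls.

You might think that such a precise instrument would catch any response. But it can only count transcripts that were there, and heating changed the meal before any mosquito touched it. Blood components can go on acting in the gut for hours. Disable some of them, and the rise in Wolbachia transcripts can disappear. Extra time points simply follow that altered meal for longer.

At each time, then, compare unheated with sugar to estimate when the response begins, and unheated with heated to measure the effect of preparation. Put confidence intervals on both. We have little evidence beyond six hours, so let her new curves establish the timing. For now, she can report only that she detected no change after a meal made with heated plasma.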